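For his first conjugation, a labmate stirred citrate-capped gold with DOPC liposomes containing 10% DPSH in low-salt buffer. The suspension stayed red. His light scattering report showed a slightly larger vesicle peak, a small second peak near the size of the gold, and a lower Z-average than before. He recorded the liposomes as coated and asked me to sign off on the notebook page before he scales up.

I cannot approve this yet. The second peak and falling Z-average suggest free gold, which can also displace the fitted vesicle peak. DPSH's phosphate makes his liposomes negative, so they repel citrate particles before any thiol can react. He should confirm that by zeta potential and make the vesicles positive before repeating the reaction, starting with DOPC, DOTAP and DPSH at 65:25:10 by mass. Scaling up can wait until he sees one narrow population with a Z-average some 15–45 nm above that of the new vesicles alone.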